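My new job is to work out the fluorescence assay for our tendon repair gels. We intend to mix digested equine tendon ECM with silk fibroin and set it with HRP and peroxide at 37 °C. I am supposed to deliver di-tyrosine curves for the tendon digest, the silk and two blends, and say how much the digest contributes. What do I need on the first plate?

ECM background can fall when crosslinking starts. Digested bovine meniscus dims for about ten minutes with HRP and peroxide, further with more peroxide, and neither a starting value nor a peroxide-free blank captures that. I don't know whether tendon does, so I'll check.

I need triplicate tendon wells with 10 U/mL HRP and 0.01% H2O2, controls with water replacing peroxide, and silk to confirm working reagents. I'll read at 360/460 nm before addition, straight afterward and every 2 minutes for 30 minutes.

If treated wells sink below controls by more than replicate scatter, I'll zero tendon curves at their minimum and report the drop, accepting that this fix is unvalidated and sacrifices early crosslinking. If they don't, and silk rises, I'll subtract the starting value, although fast crosslinking could mask a loss.

The full run gets tendon alone at both blend concentrations, with both reagents. I'll zero silk and blends at their first readings and compare each blend with its summed components, allowing for a shortfall up to any drop.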